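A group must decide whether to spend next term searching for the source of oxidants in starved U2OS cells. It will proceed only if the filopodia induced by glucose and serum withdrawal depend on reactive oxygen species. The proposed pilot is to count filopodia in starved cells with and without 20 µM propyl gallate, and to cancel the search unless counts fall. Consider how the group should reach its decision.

1. What decision would this pilot produce? The group would cancel mistakenly, because propyl gallate increases filopodia number in starved U2OS cells despite the response's dependence on H₂O₂.

2. Which pilot should replace it? They should starve cells for two hours with and without 60 µg/mL catalase, and give fed cells 0.2 mM H₂O₂ for equally long.

3. What follows for next term? Catalase strongly inhibits the response and peroxide reproduces it, so the group should go ahead and search for the source of the H₂O₂.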